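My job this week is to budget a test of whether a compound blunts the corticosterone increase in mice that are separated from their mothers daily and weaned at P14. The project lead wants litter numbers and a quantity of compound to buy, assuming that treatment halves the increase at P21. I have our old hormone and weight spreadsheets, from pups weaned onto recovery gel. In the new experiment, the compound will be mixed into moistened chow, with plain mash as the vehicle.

The whole budget assumes that vehicle pups will have an increase to blunt, and on mash they may not. Complete chow tends to keep weight and corticosterone near control levels. Our old increase came with gel, and if that was low in protein and vitamin-free, malnutrition may have contributed. Trimming the old effect for safety will not protect me from a true effect of zero.

First, the lead must choose the question. If we need high resting corticosterone, we should use gel alone, find a dosing route that adds no chow, and say we are treating combined separation and nutritional stress. If we want adequately fed animals, we keep the mash and consider stress reactivity or behavior.

For gel, I will match the old product, formulation, amount, feeding window and chow access, checking the composition sheet for changes. My starting regimen is one cup for up to four pups and two for larger litters, renewed every two to three days. We need humane endpoints covering poor growth. Gel is no growth aid, and any rescue chow goes on record as a changed treatment.

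Next I will fund a pilot with several normally reared litters and several separated litters per candidate diet. Any claim about separation itself also needs unseparated pups weaned early onto that diet.

Only then can I calculate litters per group as 16 × (SD/difference)², using the SD of litter means, for 80% power at two-sided α = 0.05. My difference is half the pilot increase, so I need about four times as many litters as I would to detect the increase itself. The compound order follows from pup numbers, dose and duration. If the increase is near zero, we rethink before buying.

Finally, I will plot corticosterone against weight within each diet and sex. A rise restricted to light pups would hint at nutrition without establishing it. What is known about these diets comes from one strain at P21 and says nothing about behavior, so the main budget stays provisional until the pilot is done.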